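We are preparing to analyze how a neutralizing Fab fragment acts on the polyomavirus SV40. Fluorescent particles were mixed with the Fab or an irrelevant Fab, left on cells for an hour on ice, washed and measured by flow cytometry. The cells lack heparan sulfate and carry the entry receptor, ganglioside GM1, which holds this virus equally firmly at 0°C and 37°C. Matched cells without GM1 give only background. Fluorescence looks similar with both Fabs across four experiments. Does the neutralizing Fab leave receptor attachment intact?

The planned comparison of cold binding is suitable for this question.

An unchanged signal on ice is weak evidence when a virus first tethers loosely and only grips its receptor firmly on warming. An inhibitor of that second stage could then look harmless, and one would need to measure retention and penetration at 37°C. In these cells there is no heparan sulfate to tether to, and GM1 already holds the virus firmly in the cold. The measurement therefore captures the interaction we care about.

For each experiment, we will gate on single live cells and subtract the median fluorescence of cells without GM1. We will divide the corrected value for the neutralizing Fab by that for the irrelevant Fab. The four ratios will be summarized as a geometric mean with a 95% confidence interval.

If the interval is narrow and close to one, and the same dose neutralizes, we will report that receptor attachment is spared and the block comes later. A wide interval will call for more replicates of the same assay.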